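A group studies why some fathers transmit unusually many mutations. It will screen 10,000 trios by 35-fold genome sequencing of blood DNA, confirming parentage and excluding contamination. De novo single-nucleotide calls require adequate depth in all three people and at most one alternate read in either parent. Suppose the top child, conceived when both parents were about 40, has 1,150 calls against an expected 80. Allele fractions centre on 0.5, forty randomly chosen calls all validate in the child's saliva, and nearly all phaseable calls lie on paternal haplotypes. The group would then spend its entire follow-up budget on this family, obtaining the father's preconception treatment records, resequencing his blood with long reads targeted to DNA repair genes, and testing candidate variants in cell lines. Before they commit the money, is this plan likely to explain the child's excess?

The variants are almost certainly present in the child. Forty successful validations exclude a large share of sequencing errors, while their presence in saliva and allele fractions near 0.5 argue against a clone arising in the child. Parentage and contamination have been checked, and a parental age of 40 is already reflected in the expected count. Paternal phasing would fit mutagenic treatment or defective repair in the father.

However, calling a variant new also requires that the father lack it, and the only evidence for that comes from his blood. If a blood clone has lost one haplotype over part of a chromosome, ordinary variants on that haplotype disappear from his sample while remaining in his sperm. A child inheriting them would be heterozygous in every tissue, and every such call would phase to the father. Copy-neutral loss of heterozygosity would preserve read depth, and the rest of the genome would still confirm paternity.

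To leave at most one alternate read, the clone would have to make up nearly all his sampled cells, which is rare at his age. Yet a fourteenfold rise in germline mutation is also very rare, and choosing the top child from 10,000 selects for either. Since a person is heterozygous at roughly one site per 1,500 bases, a segment of several megabases could supply the entire excess. In that case there would be no hypermutation to explain. Targeted sequencing of the same blood would probably miss the cause, and the cell work would pursue incidental repair variants.

The existing data can separate these explanations. Masked inherited variants would cluster where the father's blood lacks heterozygosity and would mostly be known population polymorphisms. True new mutations would be scattered across the genome and mostly absent from population databases.

The blood explanation is unproven, but too plausible to stake the whole budget against. The group should hold the money, map the calls and check their population frequencies, funding the follow-up only if the excess proves dispersed and novel.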